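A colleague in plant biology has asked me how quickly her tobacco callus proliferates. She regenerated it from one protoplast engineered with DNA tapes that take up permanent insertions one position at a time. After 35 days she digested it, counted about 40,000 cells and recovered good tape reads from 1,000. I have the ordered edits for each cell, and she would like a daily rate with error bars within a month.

A month is enough to infer the tree's shape and its dates in one analysis, and that is the choice most likely to affect her answer. I'll set up SciPhy in BEAST 2 with the origin held at 35 days, an editing rate for every tape, and insertion probabilities allowed to differ. I should expect about a fortnight of computing. If it drags, I can draw fewer cells at random and accept wider error bars.

I mustn't save time by clustering with UPGMA and then asking the editing model for new branch lengths alone. It sounds like a refinement, yet it can return over double the growth rate. The explanation hasn't been tested, but cells wrongly grouped together share few initial edits, so their ancestor must look almost unedited and therefore very old. With regrouping forbidden, the callus appears to have raced through its first divisions.

My backup is plainer. I'd compute order-aware distances, run UPGMA, multiply the branches by 35 divided by the root's height, and give that tree, times frozen, to a birth-death-sampling model. Its error bars wouldn't cover doubt about the tree, and its splits might be dated too soon. It could also break if the tapes ran out of room early or the editor was gradually silenced, so I'll ask her about both.

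Next comes the sampling fraction. Her numbers say 0.025, but digestion may release some cells more readily than others, and insisting on that value can shift the growth estimate. I'll fit it as an effective quantity and show a run at 0.025 alongside.

The number she gets is r, the birth rate less the death rate, with a 95% interval. I can't untangle birth, death and sampling individually.

These recommendations have had little testing, and errors in callus could differ in size or direction. So before sending anything, I'll see whether exp(35r) is near 40,000 and whether ln(2)/r matches doubling times she knows for this material. A model with changing growth must also pass on both population size and doubling time, especially in its earliest phase.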